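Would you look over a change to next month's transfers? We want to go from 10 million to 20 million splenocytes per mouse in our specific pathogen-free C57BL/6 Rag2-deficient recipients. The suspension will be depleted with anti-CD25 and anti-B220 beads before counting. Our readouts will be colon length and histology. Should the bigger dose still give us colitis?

It will. Doubling a splenocyte dose prevents colitis when a large conventional CD4 population arrives with both B cells and lingering CD25−Foxp3+ Tregs, as happens with 40 million cells depleted of CD25 alone. Your anti-B220 beads take out the B cells, so that protection cannot develop, and both of your doses cause disease.

Do your routine depletion check, inject intravenously, and monitor closely under your humane endpoints. Score coded colon sections at four weeks, or earlier if welfare requires. Move up to 20 million as you intended.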